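On a quick reading, X-ray scattering from peptide aggregates formed in excess lanthanide salt suggests that each peptide binds a remarkable number of metal ions. But the method sees all the metal in an aggregate, and much is probably accumulated salt. Subtracting a matched salt solution wouldn't remove that.

My other reading concerned attaching dye to virus-like particles. A bright preparation looks like success, yet membrane vesicles that come through the same purification can carry nearly all the colour. The intended particles may have very little.

Both measurements are real, and both go wrong when one component gets credit for the lot.

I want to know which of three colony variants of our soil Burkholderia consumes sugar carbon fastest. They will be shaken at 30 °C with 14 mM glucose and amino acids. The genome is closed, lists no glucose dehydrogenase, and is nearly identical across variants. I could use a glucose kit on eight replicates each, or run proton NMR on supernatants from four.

With the kit, I would be giving uptake credit for all the missing glucose. My version of the salt and the vesicles is conversion to gluconate, which stays in the medium unseen by the kit. A sterile blank won't make any. Uptake could come out too high, perhaps by a different amount for each variant, and extra replicates could just make a wrong ranking more convincing.

NMR is the better choice. Even without an annotated glucose dehydrogenase, Burkholderia can hold roughly a third to nine-tenths of the supplied glucose as gluconate, using it only later. That range is too wide for a correction factor, but I can measure my second component directly, whereas the salt has to be inferred. I'll add an internal standard, sample from fresh medium through stationary phase, and crowd the samples around each variant's glucose depletion. I'll compare rates using six times the decline in glucose plus gluconate, including 2-ketogluconate if it appears.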